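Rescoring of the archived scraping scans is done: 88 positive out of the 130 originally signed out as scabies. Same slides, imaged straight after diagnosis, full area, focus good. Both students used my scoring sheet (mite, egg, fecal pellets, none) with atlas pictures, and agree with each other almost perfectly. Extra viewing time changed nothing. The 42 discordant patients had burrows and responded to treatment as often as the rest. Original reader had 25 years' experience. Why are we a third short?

My best bet is that your sheet has no place for mite fragments or hatched eggshells. Blades cut mites apart and hatching leaves broken shells, so these are often all a positive slide holds. An experienced reader would probably count them, while students matching intact atlas examples could score "none". Their agreement only shows that they apply the same rules, and the clinical findings suggest the 42 did have scabies.

Ask the original reader, or another experienced one, to mark the diagnostic features on about 15 discordant scans, mixed blind with some positives and true negatives. The outcome should separate three explanations:

1. If they mark shells, fragments or immature mites that the students passed over, add examples from your own scans. Give mite fragments (mouthparts, legs, body pieces with bristles or spines) and eggshell fragments (V-shaped split shells, boat-shaped halves, slivers, scraps) their own categories. Slivers and scraps resemble skin scale, so get a second reading on those.
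2. If they find nothing, check the original reports and ask whether burrows and history influenced the sign-out. Such cases should be classed separately as clinical scabies.
3. If they recorded definite findings but can't see them now, the scans may lack depth or contrast despite good focus. Compare glass with scan on surviving or fresh slides, and use z-stacks if needed.

After any change to the sheet, rescore all 130 blind, with negatives mixed in, and report both rounds. Give positivity with and without fragments, noting how many positives rest only on slivers or scraps.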